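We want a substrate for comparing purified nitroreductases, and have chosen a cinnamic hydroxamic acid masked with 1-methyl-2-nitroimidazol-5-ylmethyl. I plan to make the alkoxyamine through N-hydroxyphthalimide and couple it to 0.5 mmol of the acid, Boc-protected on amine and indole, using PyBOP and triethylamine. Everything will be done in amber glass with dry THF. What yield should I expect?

Light might isomerise a cinnamate, but your amber glass takes care of that.

Any forecast here would be borrowed from sister reagents, and such figures hold only if your own reagent stays intact until it reacts. Other nitroarylmethyl hydroxylamines couple in about 60–90%. Yours is unstable enough to make this a poor route, so that range would overstate your supply of substrate. I can't offer a replacement number, because how fast and why it decomposes are unknown.

You can get a predictable yield by alkylating the protected hydroxamic acid. Make that with carbonyldiimidazole followed by hydroxylamine hydrochloride, expecting 50–65%. Stir it with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add a matching amount of the chloromethyl nitroimidazole (a potent alkylator), and give it 18 hours at room temperature. Work small and never heat, as the mixture can run away. Expect 70–85% of O-alkyl product, and roughly 0.10–0.15 mmol of substrate after deprotection and HPLC.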